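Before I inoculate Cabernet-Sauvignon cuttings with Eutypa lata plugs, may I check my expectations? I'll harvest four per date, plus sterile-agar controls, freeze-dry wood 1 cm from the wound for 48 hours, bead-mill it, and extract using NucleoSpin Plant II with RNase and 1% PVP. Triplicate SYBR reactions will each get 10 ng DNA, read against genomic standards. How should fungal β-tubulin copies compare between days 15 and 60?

Eutypa lata colonizes wood slowly, so at day 15 it may barely have reached tissue 1 cm away, whereas by day 60 it should be better established there.

Older, browner wood could yield DNA less efficiently, but loading 10 ng per reaction cancels differences in overall recovery. To hide a severalfold increase, recovery of fungal relative to plant DNA would have to fall severalfold between dates, which is unlikely with identical freeze-drying and thorough milling. Loss of host DNA through necrosis would not cancel, since it enriches the fungal share. However, even losing half would only double the signal, exaggerating a rise rather than reversing it.

Wood extracts also carry phenolics that clean genomic standards lack, and infected day 60 wood may carry more than the agar controls. Concealing a fivefold rise would require about 2.3 cycles of extra delay. PVP, column purification and the modest template input make that unlikely, and diluting a few late extracts would readily check it.

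I would expect clearly more β-tubulin copies at day 60, plausibly severalfold or more as a rough estimate. Day 15 samples should be low, with some possibly near the detection limit, and sterile-agar controls should show no specific product. Your plan is suitable for that comparison. Report the result as copies per 10 ng of total DNA, which measures relative fungal abundance at that position.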